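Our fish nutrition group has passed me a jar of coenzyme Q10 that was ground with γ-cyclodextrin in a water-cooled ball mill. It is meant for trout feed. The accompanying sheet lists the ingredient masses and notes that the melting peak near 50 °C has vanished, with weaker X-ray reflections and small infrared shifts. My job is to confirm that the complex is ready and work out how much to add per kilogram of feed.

First I need to establish how much Q10 survived. Collisions heat and shear this low-melting compound locally despite the cooling, and degraded material could look just as well complexed. Lipoic acid can lose over a third this way, though that cannot predict Q10's loss.

I will assay several extracts by HPLC, checking extraction with an unground blend. The addition per kilogram is the desired Q10 mass divided by the measured mass fraction of intact Q10. Should content fall well short, I will try freeze-dried or spray-dried preparations and assay those too.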